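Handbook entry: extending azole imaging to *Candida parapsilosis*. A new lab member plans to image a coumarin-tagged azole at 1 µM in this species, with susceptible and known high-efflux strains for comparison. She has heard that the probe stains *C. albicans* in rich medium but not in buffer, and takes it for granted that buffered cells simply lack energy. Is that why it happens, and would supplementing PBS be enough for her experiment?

Most people would first add glucose, but susceptible *C. albicans* stays dark at this dose even in PBS with 2% glucose. Lack of fuel alone therefore does not explain it. The cells do label in YPAD. The best guess is that accumulation accompanies growth and ergosterol production, though the broth's composition might also govern how much probe gets to the cells. YPAD labels *C. parapsilosis* too, but buffer may or may not work for her strains.

1. Divide growing cultures of both strains among PBS, PBS with 2% glucose, and YPAD, so that the choice rests on this species.
2. Add 1 µM probe for two hours throughout, since unequal loading times distort comparisons.
3. Wash in PBS and image at fixed settings with unstained cells, which reveal autofluorescence.
4. Require labeled susceptible *C. parapsilosis* in every run, because failed loading mimics efflux. Judge resistance separately by minimum inhibitory concentration.
5. Adopt the medium that labels the susceptible strain and separates the pair, choosing YPAD whenever it does both.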